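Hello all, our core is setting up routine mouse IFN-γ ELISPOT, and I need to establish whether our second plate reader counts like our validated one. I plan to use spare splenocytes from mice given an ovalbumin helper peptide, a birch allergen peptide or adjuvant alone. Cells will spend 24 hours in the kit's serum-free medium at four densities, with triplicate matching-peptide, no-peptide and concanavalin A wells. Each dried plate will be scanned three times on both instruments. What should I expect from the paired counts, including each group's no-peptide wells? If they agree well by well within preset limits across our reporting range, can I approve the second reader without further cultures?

I am comparing two instruments on the same dried spots, so the cultures mainly need to supply realistic wells across the reporting range. I expect matching-peptide counts to rise with cell density in the immunised groups, little peptide response after adjuvant alone, and strong concanavalin A responses, perhaps confluent at the top density. Paired counts should lie near the identity line, with larger absolute differences in crowded wells and larger percentage differences in sparse ones.

The no-peptide wells should mostly be low, but I cannot assume they will be blank or equal between groups. Adjuvant can leave cells activated, recently primed cells may keep secreting, and serum-free medium can still contain proteins or supplements that alter background. Even if something in the medium stimulated one group specifically, though, both readers would see the same extra spots. That would matter for interpreting the immunisation, but raw counts compared well by well remain a valid test of the instruments.

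Concanavalin A also clumps cells, giving merged spots and darker membranes. Those wells usefully challenge the counting software, while the peptide wells supply ordinary discrete spots, and anything uncountable lies outside the reporting range. The birch peptide might give little IFN-γ, but a second peptide, a mitogen and four densities should fill the range, and my acceptance condition already requires that coverage.

Could scanning itself change the plate? Drying has removed the changing glare of a wet membrane, and six brief illuminations should not appreciably fade a precipitated substrate. The three scans on each instrument will show repeatability and expose any drift. Fresh cultures would mostly add biological variation, which the pairing cancels anyway.

If the counts agree within the preset limits across the range, I see little risk that a meaningful reader difference has been missed, and I can approve the second reader for this assay at the tested settings without further cultures.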